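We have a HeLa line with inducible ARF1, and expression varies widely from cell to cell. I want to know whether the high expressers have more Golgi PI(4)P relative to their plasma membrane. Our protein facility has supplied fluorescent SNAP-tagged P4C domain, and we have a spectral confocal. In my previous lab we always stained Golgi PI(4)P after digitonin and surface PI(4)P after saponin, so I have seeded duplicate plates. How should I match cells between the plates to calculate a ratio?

You can take both measurements from the same cell, so no matching is needed. Your former lab's rule comes from anti-PI(4)P antibodies. Under the conditions below, recombinant P4C stains the Golgi, plasma membrane and endosomes at once. Using different detergents on duplicate plates would throw away the cell-by-cell relationship you are after.

Process both plates alike, and begin without modifications, because the reason this works for the probe is unresolved.

1. Warm PBS containing 4% paraformaldehyde and 0.2% glutaraldehyde to 37°C. Add it and let the cells fix on the bench for 20 minutes.
2. After two rinses, give them 20 minutes in PBS with 50 mM ammonium chloride.
3. Set them on ice and wash in chilled buffer (10 mM PIPES, pH 7.2, 10 mM NaCl, 1 mM MgCl₂).
4. Supplement this buffer with 5% BSA, 0.5% saponin and 500 nM probe. One incubation of 45–60 minutes on ice blocks, permeabilizes and stains.
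5. Remove unbound probe with three changes of chilled buffer.
6. Apply 2% paraformaldehyde for 10 minutes on ice and another 10 at room temperature. Finish by quenching, rinsing and mounting.

Define all three compartments with markers, so that nearby endosomes are not counted as Golgi. Subtract background, divide each cell's mean Golgi intensity by its mean surface intensity, and plot that against its ARF1 level. Read it as a comparative score of accessible lipid, because equal detection at the two membranes is unproven.

The case for seeing all pools together rests largely on qualitative images, so validate it in your line. Give separate wells 30 minutes with 100 nM GSK-A1, PI4KIIIβ-IN-10 or PI-273. Expect losses mainly at the surface, at the Golgi, and at endosomes plus some Golgi, respectively, and confirm that the score responds. Finally, compare faint GFP-P4C transfectants before fixation and after staining to see whether the pools survive. Avoid bright ones, whose lipid may already be occupied.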